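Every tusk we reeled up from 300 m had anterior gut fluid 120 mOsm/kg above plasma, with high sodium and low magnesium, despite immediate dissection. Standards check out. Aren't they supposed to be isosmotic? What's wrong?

Most likely they took in seawater on the way up. Dragging alone probably pushes water into the gut. Tusk also have closed swim bladders, and expansion from 300 m can evert the stomach and displace gut contents. Either could affect every fish, however quickly you dissect. Just under a fifth seawater by volume would explain your excess, raising sodium and diluting any magnesium concentrated above seawater's 53 mM.

Intestinal fluid is normally close to isosmotic, but the most anterior fluid can run higher because it has had little processing, so some of the difference may be real. Recent feeding can also raise it.

The quickest check is to ligate and sample anterior, middle and posterior segments separately, alongside stomach fluid and seawater, scoring eversion and gut fullness. An excess that tracks barotrauma points to capture, though undamaged fish can be affected too. Falling sodium and rising magnesium further back can reflect either seawater entry or normal absorption. Blot the gut before opening it, and keep fluid from the pyloric caeca separate.

For a baseline, use the shallowest tusk you can catch, ideally trapped, and hold them at habitat temperature until values plateau. Allow about nine days, at least the last four unfed. If they show the same excess, it is probably normal for that segment. Otherwise, capture is the likely cause, though a depth effect remains possible. Report all your deck values as affected by capture, since posterior fluid and plasma can shift too.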